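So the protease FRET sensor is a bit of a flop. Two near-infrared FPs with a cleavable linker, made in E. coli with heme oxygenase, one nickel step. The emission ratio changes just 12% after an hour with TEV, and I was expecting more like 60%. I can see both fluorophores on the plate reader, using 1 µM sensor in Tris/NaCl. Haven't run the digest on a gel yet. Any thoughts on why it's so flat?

My best bet is incomplete biliverdin loading, since strong expression can leave most sites empty even with heme oxygenase. Seeing both fluorophores doesn't mean they're on the same molecule, and donors with empty partners dilute the response. Incomplete cleavage comes next, then truncated sensor surviving the nickel step.

Run that gel first, with and without TEV. If full-length sensor remains, digest overnight with fresh TEV at 1:20 by mass, lengthening the linker if it resists. Fragments before digestion call for size exclusion.

If it cuts cleanly, incubate fresh sensor for 24 hours in the dark with tenfold excess biliverdin per site, repurify on nickel and retest. More chromophore absorbance relative to 280 nm and a bigger response confirm poor loading. Topping up may fall short, so also try tenfold less inducer and check loading by intact mass (583 Da per biliverdin).

If it's well loaded but still flat, excite further to the blue to reduce direct acceptor excitation, then try a shorter linker or swap the domain order.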